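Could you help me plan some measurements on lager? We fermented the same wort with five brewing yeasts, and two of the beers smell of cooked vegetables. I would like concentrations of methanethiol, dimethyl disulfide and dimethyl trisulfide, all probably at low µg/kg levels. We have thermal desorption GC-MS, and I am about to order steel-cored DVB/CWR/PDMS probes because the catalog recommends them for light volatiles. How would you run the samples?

I would change the order to thin-film SPME devices and glass-jacketed PDMS stir bars. A carbon coating doesn't guarantee thiol recovery. Probes built on steel can lose methanethiol altogether and may overstate polysulfides, possibly through oxidation, so you could misjudge your yeasts.

Condition one film and one bar for an hour in nitrogen at 230 °C. Hang them over 3 g of beer plus internal standard in a closed 20 mL vial, and leave it still for 150 minutes at 40 °C. The film contributes surface and the bar contributes capacity. Desorb them together at 240 °C, splitless, onto Tenax TA at −10 °C.

The support for this comes mainly from spiked fruit, and experience elsewhere varies, so run a pilot. Dose beer with only methanethiol at roughly 10 µg/kg, confirm that you see it, and look for growth in either polysulfide. Try extractions between 60 and 180 minutes, make your standards in beer, and verify readings under 5 µg/kg by spiking.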